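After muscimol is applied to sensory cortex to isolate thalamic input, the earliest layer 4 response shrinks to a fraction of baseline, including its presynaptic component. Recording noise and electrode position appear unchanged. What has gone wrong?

Possibly nothing. Cortical muscimol can sharply reduce firing in thalamocortical axons themselves, perhaps through lost corticothalamic feedback, so the remaining response may underestimate normal input. This may not hold in every preparation, so check yours.

1. If the true fiber volley has shrunk, also suspect spread to thalamus or deeper anesthesia. Record in thalamus, and if responses fall there, check spread with fluorescent muscimol, reduce the volume and stabilize anesthesia.

2. At high concentrations muscimol can activate presynaptic GABA-B receptors, reducing release, though that won't explain a smaller volley. Co-apply a GABA-B antagonist such as SCH50911 or CGP55845, and titrate muscimol down. Recovery of the synaptic response supports this explanation.

3. Your presynaptic component may include early cortical spiking, which should disappear. A true volley survives local glutamate receptor blockade.

To confirm that the remainder is thalamic, check that nearby cortical neurons are nearly silent and that thalamic tetrodotoxin abolishes it. If pharmacology remains ambiguous, silence cortex optogenetically through PV interneurons, interleaving control trials, though this also removes feedback.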